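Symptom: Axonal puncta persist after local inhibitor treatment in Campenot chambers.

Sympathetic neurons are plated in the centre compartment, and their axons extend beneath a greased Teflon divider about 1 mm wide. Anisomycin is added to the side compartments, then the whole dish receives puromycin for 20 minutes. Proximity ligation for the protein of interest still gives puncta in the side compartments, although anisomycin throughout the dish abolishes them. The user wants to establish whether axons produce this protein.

Possible cause: Signal is arriving from the centre compartment. Traversing 1 mm in 20 minutes takes roughly 0.8 µm/s, within reach of fast axonal transport, and a small share of the cell bodies' large output could be noticeable. Puromycin may also spread. A wide divider and a brief pulse therefore cannot guarantee an axonal origin, and neither can whole-dish inhibition.

Remedy: Confine puromycin to the side compartments, filled lower than the centre, and fix straight after the pulse. Inspect the cell bodies and reject dishes in which they are labelled. Test the opposite direction in sister dishes by pulsing only the centre, now filled lower, and imaging both regions. Obtain background from side compartments treated with anisomycin before their own pulse.

Interpretation: Compare puncta per tubulin-positive area at equal distances from the divider. Side-only signal above background, with unlabelled cell bodies, supports local production. Do not deduct the centre-only value, since that source is unlabelled in side-only dishes. If crossover is substantial, shorten the pulse and retest. Its mechanism is unknown and the evidence is limited to one protein in microfluidic devices, so check every target in your own chambers.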